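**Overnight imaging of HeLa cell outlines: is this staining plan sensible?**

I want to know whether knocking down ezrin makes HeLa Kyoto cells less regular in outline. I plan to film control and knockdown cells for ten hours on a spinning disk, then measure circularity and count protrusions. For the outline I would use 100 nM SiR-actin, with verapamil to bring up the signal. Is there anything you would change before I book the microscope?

What stands out is that you would measure the outline of living HeLa cells with a dye that changes that outline. In these cells, SiR-actin causes membrane blebbing and bright actin aggregates within six hours, even at 100 nM. With verapamil, aggregates and extensive blebbing appear as early as one hour, including in cells that are not dividing.

Those blebs would enter your protrusion counts and lower your circularity values. Staining both groups alike does not rescue the comparison, because you would be measuring what ezrin loss does to an already disturbed cell.

Use SiR-XActin instead. It largely avoids these artefacts in HeLa cells, and it labels them more evenly and about five times faster. Its much weaker binding to actin may be why it is gentler.

For a movie this long, add it to the culture medium at 1 µM and leave out the verapamil. Return both groups to the incubator for about two hours, then image with excitation near 652 nm, without washing. If you change to an imaging medium, put 1 µM SiR-XActin in that too.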